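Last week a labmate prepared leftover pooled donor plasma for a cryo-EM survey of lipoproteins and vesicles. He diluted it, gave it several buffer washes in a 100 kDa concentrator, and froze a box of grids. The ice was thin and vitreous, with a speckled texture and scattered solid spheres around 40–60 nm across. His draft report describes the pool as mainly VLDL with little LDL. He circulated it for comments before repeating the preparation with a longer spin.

The grids should pass, but the claim about composition should go. Solid 30–80 nm spheres without bilayers, set in a speckled background, are what a good preparation of this kind shows. The speckle is protein: the concentrator holds back immunoglobulins and fibrinogen, and lets only some albumin through. Superimposed in the image, it hides LDL far more effectively than the larger VLDL.

He should write that VLDL was discernible, that any 18–25 nm particles are putative LDL, and that LDL abundance could not be assessed. Seeing few vesicles is also normal.

A longer spin is unlikely to help, because much of the protein cannot pass the membrane. He should choose his next preparation by target. Size exclusion with a 35 nm column suits VLDL and vesicles, though it depletes LDL as it clears the background. For LDL, he should use NMR or pilot density ultracentrifugation.

The share of LDL missed is unknown, as the evidence is only qualitative. He can look for the effect by imaging matched amounts of purified LDL in plain buffer and in his sample.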